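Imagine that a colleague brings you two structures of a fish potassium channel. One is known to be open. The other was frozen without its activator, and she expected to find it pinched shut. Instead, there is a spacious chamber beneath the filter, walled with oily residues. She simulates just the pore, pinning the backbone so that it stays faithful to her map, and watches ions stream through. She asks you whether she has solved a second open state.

Tell her to unpin the protein, all of it, before she believes that current. An oily chamber can block ions simply by becoming too dry. To get there, the inner helices may have to edge closer and roll their hydrophobic faces inward. She has forbidden that movement, and wiggling side chains cannot substitute for it. A shift of a couple of ångströms can cut the current roughly tenfold.

So what should she do? She puts both structures through the same routine. She minimizes, then lets water fill the chamber for about 50 ns with the backbone held at 1000 kJ/mol/nm². Then she lets go and waits at least 200 ns with no voltage. She watches four things: the water count, the Cα spacing of opposite inner helices, the directions of the lining side chains, and the hinge hydrogen bonds. If any is still drifting, she waits longer.

Now she measures, with the protein still free. She needs five to ten replicas, about a microsecond each, at 300 mV in 1 M KCl. The field is voltage over box height. The current is net crossings times the elementary charge, over time.

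Could she merely have damaged the model? Any tightening should be slight and repeatable, the four subunits should stay assembled, and the open control should stay wide. If lipids creep in, she reports that and adds dummy atoms to the chamber that gently repel only tail carbons, checking water and current against unmodified runs without intruders.

If water and current both drop far below the control's, the relaxed pore is non-conducting, even with some water left. Hydration should look similar at 150 mV and 0.15 M salt. She reports her pinned result separately.

Remember that this reasoning rests on few channels. It cannot prove that she has the cell's closed state, and a gate at the filter or a bundle crossing may need other tests.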